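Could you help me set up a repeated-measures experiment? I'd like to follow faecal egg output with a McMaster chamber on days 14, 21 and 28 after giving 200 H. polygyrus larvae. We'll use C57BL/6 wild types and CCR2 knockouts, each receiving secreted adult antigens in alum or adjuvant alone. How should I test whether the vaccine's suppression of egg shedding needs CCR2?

Ordinarily you would fit genotype, vaccination and time together, but your adjuvant-only knockouts will be missing before the first collection. At that dose they die or need euthanasia with intestinal bleeding on days 7–9, whereas vaccinated knockouts survive and clear luminal worms.

First follow a few mice per group to day 14, using humane endpoints and close checks on days 6–10. If only unvaccinated knockouts decline, compare egg curves between vaccinated knockouts and vaccinated wild types, with adjuvant-only wild types confirming infection. Show survival beside the curves and final worm counts.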